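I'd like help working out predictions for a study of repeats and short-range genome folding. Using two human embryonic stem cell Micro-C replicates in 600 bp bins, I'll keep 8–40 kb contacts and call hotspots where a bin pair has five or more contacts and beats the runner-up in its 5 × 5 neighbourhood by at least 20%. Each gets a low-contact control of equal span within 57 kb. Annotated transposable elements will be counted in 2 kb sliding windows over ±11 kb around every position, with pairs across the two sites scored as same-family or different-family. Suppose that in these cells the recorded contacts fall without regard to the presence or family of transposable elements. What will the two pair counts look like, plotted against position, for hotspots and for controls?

The useful detail is that each control has the same span as its hotspot and lies nearby, so the two share roughly the same repeat density and family mix. Could centring and windowing alone put a peak or dip at zero? That would require the central window to be counted differently, or chosen for its repeats. Here every window is 2 kb, and under your supposition, selection by contact count is blind to repeats. Windows at matching offsets also stay at least 8 kb apart, so they never overlap each other. Sliding merely smooths the noise, equally in both sets.

Expect both pair counts to be essentially flat across ±11 kb, with hotspot and control curves overlapping within sampling error and no central feature. Different-family pairs will sit higher, because two elements drawn from many families usually differ. The same-family share should be roughly the sum of the squared local family frequencies, dominated by Alu and L1. A reproducible central peak confined to hotspots would be a departure from this null.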